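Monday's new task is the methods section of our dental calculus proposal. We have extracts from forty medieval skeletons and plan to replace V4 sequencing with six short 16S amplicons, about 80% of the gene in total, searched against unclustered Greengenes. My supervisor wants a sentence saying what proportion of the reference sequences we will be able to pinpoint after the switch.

I should pencil in about 40%, up from about 20% with V4. Reading most of the gene sounds as though it should do better, but one lookalike differing only in the gaps spoils an identification, and this database is full of them. The switch will shrink the sets of candidates greatly while leaving most entries sharing one. My estimate is borrowed from another panel, so before submitting I will extract our read regions from every entry computationally, group identical combinations, and quote the fraction that amplify and sit alone.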